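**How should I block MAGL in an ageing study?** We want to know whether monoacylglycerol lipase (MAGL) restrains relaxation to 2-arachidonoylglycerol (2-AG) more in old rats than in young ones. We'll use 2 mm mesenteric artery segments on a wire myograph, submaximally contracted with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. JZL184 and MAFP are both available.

**Best answer:** Most people would worry about age differences in prostaglandin production, but you have blocked cyclooxygenase.

Think instead about measuring an enzyme's role by the difference a drug makes. Anything else the drug does to the readout gets charged to that enzyme. Streptomycin, given to leaves to stop chloroplast protein synthesis, also slows a pigment conversion whose enzyme is made elsewhere, apparently indirectly.

Your readout is tension. If the inhibitor lowers it unaided, you'll overrate MAGL, and unequal effects in old and young vessels could pass for ageing of the enzyme.

These arteries reportedly do relax to JZL184 above 300 nM and MAFP above 30 nM, though the evidence is thin and the cause unknown. So avoid the 1–10 µM used in cells. Incubate with 300 nM JZL184 or 30 nM MAFP for 40 minutes, which is enough to enhance the 2-AG response. First, at both ages, follow contracted segments with inhibitor alone or vehicle for the length of a full curve, and lower the concentration if the inhibitor reduces tone.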